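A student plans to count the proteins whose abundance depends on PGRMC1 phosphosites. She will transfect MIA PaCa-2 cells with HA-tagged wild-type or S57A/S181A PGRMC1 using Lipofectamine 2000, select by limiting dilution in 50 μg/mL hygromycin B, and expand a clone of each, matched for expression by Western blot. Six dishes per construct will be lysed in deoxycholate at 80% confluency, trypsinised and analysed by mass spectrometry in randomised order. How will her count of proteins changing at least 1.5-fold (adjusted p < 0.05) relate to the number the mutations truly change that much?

The six dishes per construct all descend from one clone. They measure culture and assay variation, so the statistical test asks whether two particular clones differ. Everything those clones inherited is inseparable from the mutations.

That matters if ordinary clonal differences often reach 1.5-fold, and here they are likely to. MIA PaCa-2 is an aneuploid, heterogeneous cancer line, and limiting dilution fixes one cell's chromosome complement and epigenetic state. Random integration and hygromycin selection add further differences. As a rough estimate, two clones carrying the same construct could differ that much in tens to hundreds of proteins out of several thousand measured, which could equal or exceed the mutations' effect. Matching PGRMC1 expression and randomising run order remove none of this. Nor does adjusting the p values, because the clonal differences are real and will recur in every dish.

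There is an opposing error, since scarce proteins go undetected and some true changes near the cutoff will be missed. Those losses cannot be assumed to balance the additions, and they do not make the listed proteins any more attributable to the mutations.

Her count will most likely overstate the number of measured proteins that the mutations truly change by 1.5-fold, possibly severalfold, and this design cannot reveal by how much. She should use at least three independently derived, expression-matched clones per construct and treat the clone as the replicate, or use independent polyclonal pools. Comparing wild-type clones with one another would show how many hits arise without any mutation.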